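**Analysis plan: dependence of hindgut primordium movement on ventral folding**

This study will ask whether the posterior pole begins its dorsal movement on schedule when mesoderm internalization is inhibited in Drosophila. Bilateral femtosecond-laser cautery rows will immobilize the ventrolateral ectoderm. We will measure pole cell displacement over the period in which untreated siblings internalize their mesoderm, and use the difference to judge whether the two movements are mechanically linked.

Embryos will be classified by observed restraint, because cauterization alone does not establish that the mesoderm stayed out. In fly gastrulae, anchors focused 2–5 μm beneath the tissue surface hold briefly and then detach, permitting delayed invagination. Anchors at the epithelium–vitelline membrane interface can persist throughout it. We rely here on practical experience, as opposed to a matched depth comparison. Pooling released embryos with held ones could conceal a real link to posterior movement.

**Preparation.** Rows will be placed at the interface before furrowing, with the focus corrected along the embryo's curvature.

**Scoring.** Both rows will be imaged every 15–20 s. Before measuring pole cells, we will examine kymographs of every anchor and record the first frame showing detachment or tearing of adjacent ectoderm. Release times will be read from each movie and never assumed.

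**Comparison.** We will report how many embryos release and present their subsequent trajectories separately. The primary estimate will compare controls with stage-matched intervals during which both rows are intact.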